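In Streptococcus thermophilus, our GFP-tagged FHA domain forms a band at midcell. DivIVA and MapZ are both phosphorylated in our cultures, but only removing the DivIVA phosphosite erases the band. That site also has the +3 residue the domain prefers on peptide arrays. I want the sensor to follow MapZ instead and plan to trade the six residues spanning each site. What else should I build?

A midcell band reflects both binding to whole proteins and how much phosphothreonine each exposes. Your trade may therefore neither release DivIVA nor capture MapZ. Treat it as a test, confirming that both chimeras stay phosphorylated. Model the domain with each complete phosphoprotein, find DivIVA-specific contacts outside the motif, and build mutants in DivIVA, the sensor, and both. Dimmer bands support a contact if phosphorylation, sensor abundance, and solubility hold steady. Also try FHA domains with other preferences. If all follow DivIVA, suspect phosphosite availability. No retargeting recipe is yet proven.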